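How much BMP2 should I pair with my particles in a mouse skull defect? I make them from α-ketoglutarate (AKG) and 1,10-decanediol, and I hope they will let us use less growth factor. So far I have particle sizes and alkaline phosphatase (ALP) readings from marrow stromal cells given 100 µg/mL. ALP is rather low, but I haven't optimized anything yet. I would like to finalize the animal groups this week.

Most people would start by raising BMP2 until ALP recovers, but that could conceal a carrier working against you. Decanediol particles can depress osteoblast differentiation and boost inflammatory cytokines in stimulated macrophages. Fix the polymer before choosing a BMP2 dose.

Remake it with the better tolerated 1,8-octanediol, whose particles support differentiation and barely alter those cytokines. React it with equimolar AKG under vacuum at 120 °C for 36 hours. Smaller particles and some incorporated PEG help further, but adding PEG to your present polymer would only soften the suppression.

Don't clear decanediol on a free-monomer test alone. Your maximum concentration is 100 µg/mL divided by the repeat-unit mass of 284, or 0.35 mM. That is below the roughly 1 mM at which proliferation suffers, but engulfed particles may concentrate exposure inside cells.

The ranking rests on limited culture evidence, so confirm that ALP and mineralization beat untreated, diol-only and size-matched PLGA wells, and check macrophages with and without lipopolysaccharide. Then titrate BMP2 with and without particles. Repair by the particles alone is not established.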